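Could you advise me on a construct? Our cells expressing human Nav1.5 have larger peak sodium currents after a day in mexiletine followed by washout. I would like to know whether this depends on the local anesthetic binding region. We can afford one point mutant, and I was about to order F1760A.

Order Y1767A instead. F1760 dominates acute block, but mexiletine's slow enhancement survives F1760A, so that mutant could make you dismiss the region wrongly. Y1767A, in the same region, essentially removes the enhancement.

Split each wild-type and mutant transfection between drug and vehicle for 24 hours, wash out, and compare the drug-to-vehicle ratios of peak current density by testing the construct-by-treatment interaction. Expect a ratio above one for wild type and near one for Y1767A. That supports a binding requirement without proving it, since the mutation could also alter folding or gating.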